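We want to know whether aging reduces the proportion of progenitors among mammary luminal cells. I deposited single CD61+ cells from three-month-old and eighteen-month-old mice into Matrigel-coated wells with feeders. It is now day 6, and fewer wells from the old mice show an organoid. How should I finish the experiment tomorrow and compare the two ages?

A well that looks empty can hold a small clone full of colony-forming cells. Inspection can miss around half of productive luminal wells, so if age merely shrinks clones, you could mistake that for progenitor loss.

Tomorrow, record what is visible, then dissociate all wells, blank ones included, and transfer each to its own adherent colony assay. Count after 6–7 days. Compare the ages on two separate measures: the share of wells giving any epithelial colony, and output per clone, which is colonies divided by the fraction plated. Do not assume both ages share one undercount.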